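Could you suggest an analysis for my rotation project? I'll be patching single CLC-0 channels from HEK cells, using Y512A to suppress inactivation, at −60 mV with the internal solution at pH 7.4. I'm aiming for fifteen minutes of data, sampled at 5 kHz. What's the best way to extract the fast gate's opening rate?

Your design counts on an inhibited process staying quiet, and inhibition usually leaves something that can still register. Fibroblasts whose damage regulator p53 is held down by large T protein still induce its targets after sustained DNA damage, probably because enough escapes restraint.

In your channel, what escapes is slow gating. Its closures add to the apparent wait before a pore opens, so your rate would come out low.

Expect Y512A to inactivate about every second, sometimes for under 200 ms, which is hard to tell from a long fast closure. C212S is much cleaner if you can get it. Otherwise, idealize at 100 Hz, fit the fast zero-current time constant, and delete zero-current events exceeding five times that, roughly 50 ms, including their transitions. Then divide the remaining opening steps by twice the zero-current time plus the one-pore time.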